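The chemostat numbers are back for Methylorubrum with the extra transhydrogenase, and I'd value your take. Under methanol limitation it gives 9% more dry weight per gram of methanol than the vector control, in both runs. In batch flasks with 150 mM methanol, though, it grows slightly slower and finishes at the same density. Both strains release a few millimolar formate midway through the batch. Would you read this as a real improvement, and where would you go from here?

I'd read it as a probably real gain in yield under methanol limitation, although two runs leave its size uncertain. The flasks don't contradict it. A chemostat fixes growth rate and reveals how efficiently methanol is used, so cheaper NADPH could show up as biomass. With excess methanol, something else probably limits the rate, and the extra protein becomes a small burden. Transient formate is normal for Methylorubrum, and its appearance in both strains suggests you haven't changed that bottleneck.

The matching final densities may say little about yield. Your 150 mM methanol is 4.8 g/L, enough for roughly 1.5 to 2 g/L of cells, so some common media would run short of nitrogen or buffering first. Evaporation and OD error could also hide 9%. Check final pH and residual methanol, then repeat at 30 and 60 mM with an uninoculated evaporation control.

My priority would be to reach four chemostat runs per strain, using independent clones and swapping vessels, since a small pump or airflow bias can repeat convincingly. Use one feed batch, wait five volume changes, and measure methanol in both feed and effluent. Add formate and off-gas CO2 to close the carbon balance, because a true gain should mean less CO2 per methanol consumed. Measure PHB and protein too, as storage polymer alone could explain the extra weight. If you saved pellets, do that first.

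If the gain holds, compare dilution rates of about 0.03, 0.06 and 0.10 per hour to see where it fades. Transhydrogenase activity and a catalytically inactive control would then tie it to the enzyme, and two weaker promoters would show whether you can keep the yield without the batch penalty.

Take the best version into methanol-limited fed-batch, where the benefit is most likely to carry over. If the extra mass proves to be PHB, the strain may still be a better host for an NADPH-demanding product, particularly with PHB synthesis turned down.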